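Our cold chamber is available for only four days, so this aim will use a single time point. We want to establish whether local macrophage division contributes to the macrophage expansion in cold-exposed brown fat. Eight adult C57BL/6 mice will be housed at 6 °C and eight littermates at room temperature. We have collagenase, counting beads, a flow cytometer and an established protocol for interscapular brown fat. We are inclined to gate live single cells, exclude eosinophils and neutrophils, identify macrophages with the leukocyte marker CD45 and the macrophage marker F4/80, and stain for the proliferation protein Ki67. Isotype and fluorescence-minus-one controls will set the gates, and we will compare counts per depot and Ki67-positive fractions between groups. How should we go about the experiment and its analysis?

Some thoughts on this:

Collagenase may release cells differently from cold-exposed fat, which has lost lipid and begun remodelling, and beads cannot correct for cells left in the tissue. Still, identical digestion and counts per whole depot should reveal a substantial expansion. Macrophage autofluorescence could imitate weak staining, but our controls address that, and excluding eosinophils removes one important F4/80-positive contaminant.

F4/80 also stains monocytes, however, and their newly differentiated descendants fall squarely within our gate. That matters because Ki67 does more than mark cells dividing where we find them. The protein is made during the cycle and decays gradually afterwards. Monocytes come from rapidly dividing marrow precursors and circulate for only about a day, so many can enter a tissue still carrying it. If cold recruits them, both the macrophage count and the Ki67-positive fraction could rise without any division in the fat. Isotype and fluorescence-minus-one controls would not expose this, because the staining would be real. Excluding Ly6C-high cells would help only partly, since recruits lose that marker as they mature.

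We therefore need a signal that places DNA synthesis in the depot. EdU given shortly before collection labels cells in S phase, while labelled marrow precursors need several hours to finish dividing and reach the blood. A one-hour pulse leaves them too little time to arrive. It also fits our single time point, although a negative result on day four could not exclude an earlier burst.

Before trusting that signal, we should ask what those recruited monocytes become. Some differentiate into dendritic cells that also stain for F4/80, and EdU would label their division just as readily. Rising macrophage numbers and rising proliferation could then belong to different cells.

Logic takes us as far as that possibility, and the rest depends on what has been measured in this depot. In the cold, these dendritic cells become more abundant, and cycling seems to lie mainly with dendritic cells rather than macrophages. This is a provisional picture, drawn from RNA without confirmation by flow cytometry.

We should therefore go ahead with a panel that splits the gate. Once monocytes are removed, joint CD64 and MerTK staining will identify macrophages, while CD11c with MHCII will pick out dendritic cells among the rest. We should include the brief EdU pulse and trace positive cells back to those populations, comparing counts per depot and labelled fractions mouse by mouse. Only a rise within the macrophages themselves would give us reasonable confidence that their division contributes.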